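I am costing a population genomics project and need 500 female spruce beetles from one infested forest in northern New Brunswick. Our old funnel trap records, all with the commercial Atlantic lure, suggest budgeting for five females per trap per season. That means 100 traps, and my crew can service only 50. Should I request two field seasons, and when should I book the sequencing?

Switch your bait to MCOL, seudenol and spruce terpenes, with no frontalin, before you fix the schedule. Your estimate rests on a frontalin-based lure that poorly matches eastern beetles' own pheromone. Matching their production can multiply total catch by about four to ten.

Females gain less, roughly twofold to sevenfold, and about three quarters of the catch will be male. Calculate traps as females required divided by females per trap. A cautious doubling gives 500 / 10 = 50 traps, while a fourfold gain gives 25. One season is therefore plausible, though tight at the low end.

Those gains rest on little geographic replication. Deploy all 50 traps, including five randomized pairs comparing the old and new baits, at least 15 m apart and with equal terpenes. Move everything to the better bait once the difference is clear.

Identify every specimen before extraction, since eastern larch beetles can be a sizeable minority. Book autumn sequencing provisionally, confirm it from your midseason tally of verified females, and keep a second summer as a contingency.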